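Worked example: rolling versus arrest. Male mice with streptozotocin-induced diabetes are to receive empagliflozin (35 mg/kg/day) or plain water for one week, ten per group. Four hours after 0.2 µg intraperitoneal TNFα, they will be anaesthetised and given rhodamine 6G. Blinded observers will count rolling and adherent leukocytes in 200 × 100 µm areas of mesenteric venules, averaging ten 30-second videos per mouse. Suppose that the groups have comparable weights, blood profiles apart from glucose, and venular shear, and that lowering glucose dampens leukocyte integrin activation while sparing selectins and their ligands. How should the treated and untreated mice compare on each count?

Rhodamine 6G marks cells regardless of their activation, so the two counts are distinguished by motion. Rolling depends mainly on selectins, while firm arrest requires activated integrins. Labelled platelets also fluoresce, but their size generally separates them from leukocytes.

Fewer circulating leukocytes could lower wall counts without changing adhesiveness. That would require an appreciable difference in supply, which the comparable blood profiles exclude, and it would tend to reduce both counts together. Comparable shear likewise removes a flow explanation.

Integrins also help slow rolling cells after TNFα, so treated cells may roll faster, and some that would have arrested may keep rolling. These effects could shift the rolling count modestly, but selectin-mediated capture remains intact and should dominate. If treatment had no effect on integrins, both counts would be similar between groups.

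Empagliflozin-treated mice should therefore show fewer firmly adherent leukocytes, with rolling counts about the same as in untreated mice or slightly higher. The fraction of rolling cells that proceed to arrest should fall.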